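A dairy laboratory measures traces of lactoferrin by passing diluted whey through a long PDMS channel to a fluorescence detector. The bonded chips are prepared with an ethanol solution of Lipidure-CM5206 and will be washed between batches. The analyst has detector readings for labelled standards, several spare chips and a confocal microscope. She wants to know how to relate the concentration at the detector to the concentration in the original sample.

Begin with a mass balance. At flow Q, protein enters at Q × Cin and leaves at Q × Cout. If walls of area A capture it at a rate J per unit area, then, once the channel has filled,

Cout/Cin = 1 − JA/(Q × Cin).

The detector represents the sample only when wall uptake is small relative to supply. Trace samples supply little protein, so J must be kept low.

Lipidure's phosphorylcholine groups lower J only while the polymer stays on the wall. Ethanol hardly swells PDMS and probably leaves a loose deposit, so the present chips may take up about as much protein as uncoated ones. Chloroform does swell PDMS, probably admitting chains that become trapped on shrinking. The solvent is therefore the thing to change.

Use 0.5 wt% polymer in one volume of absolute ethanol to nine of chloroform. For solvent mass S and polymer mass m, setting m/(m + S) = 0.005 gives m = S × 0.005/0.995. Thus 1 mL ethanol plus 9 mL chloroform, weighing 14.2 g, takes 71 mg.

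Working in a fume hood with glass and PTFE, fill and empty the bonded channels. Try a short exposure on a spare first, watching for warping or lifting. Dry until size recovers and weight is steady, then sterilise and rinse with buffer. The resulting blocking can withstand ethanol washes and heat sterilisation.

To test it, run 0.2 mg/mL FITC-BSA in medium through bare, ethanol-coated and mixture-coated chips for three hours. Rinse with water and image the walls at fixed confocal settings. Each signal includes background, so the adsorption remaining is (coated − background)/(bare − background). Expect only the mixture to bring this clearly below one.

Support for the recipe is narrow and concerns albumin. Measure Cout/Cin for lactoferrin at trace levels, and again after washing, before equating the two concentrations.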